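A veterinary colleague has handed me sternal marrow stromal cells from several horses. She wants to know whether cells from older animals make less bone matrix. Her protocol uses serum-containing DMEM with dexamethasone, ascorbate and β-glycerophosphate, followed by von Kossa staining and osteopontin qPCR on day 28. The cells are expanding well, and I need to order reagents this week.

I should replace the β-glycerophosphate with sodium phosphate, starting at 3 mM, and screen the deposits by their calcium-to-phosphate ratio. Her supplement has to be cleaved, largely by alkaline phosphatase, so exposure could vary by horse, climb during differentiation and drop whenever I feed. Free phosphate itself moves osteoblast markers. I could end up reporting a dosing difference as aging.

For the stock, I will combine about four parts 0.3 M dibasic sodium phosphate with one part 0.3 M monobasic, reach pH 7.4 and filter-sterilize. It goes 1:100 into low-glucose DMEM containing 10% serum, 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES. Confluent cells on gelatin-coated plastic will get two feeds a week for 28 days, from medium made weekly. Each horse also needs induced wells without extra phosphate for RNA.

That recipe rests on thin evidence from human cells, and results elsewhere are mixed. I will therefore try 2, 3 and 4 mM first and test spent medium for steady phosphate. Multiplying total calcium by total phosphate gives me a rough guide. Precipitation becomes possible beyond about 5.5 mM², although matrix inhibitors allow some excess. My starting medium sits near 8, and I would distrust anything approaching 20.

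Von Kossa cannot tell me whether a deposit is bone-like, and even infrared can miss precipitation. I will wash and fix with Tris-buffered saline, since PBS would contaminate the assay, then scrape into 1 M HCl. After 48 hours at 37 °C, I will spin the extracts and read calcium by o-cresolphthalein complexone and phosphate by malachite green.

She will get both amounts and the molar ratio. Anything far under 1.63 is probably precipitate, however black the well. Protein-bound ions count toward that number too, so naming the mineral phase would take X-ray diffraction.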